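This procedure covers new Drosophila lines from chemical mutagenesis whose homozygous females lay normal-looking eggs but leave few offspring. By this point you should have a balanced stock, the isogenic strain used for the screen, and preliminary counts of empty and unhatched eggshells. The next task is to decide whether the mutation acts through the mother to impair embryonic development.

1. Cross mutant, balancer-sister and parental females to identical wild-type stock. Both controls matter: the screening strain may itself hatch only about half its eggs, while sisters can conceal its recessive defects.
2. Tally 300 to 400 eggs apiece after 48 hours at 25°C. When the controls diverge, hatching cannot prove a partial effect. How often this happens is poorly known, so always measure it and never subtract a fixed correction.
3. Stage at least 150 DAPI-stained eggs per cross, fixed roughly 50 and 90 minutes after laying. Timing distinguishes failures that hatch counts merge. This matters less if both controls hatch well or mutant eggs never do.
4. Compare mitotic cycles by ordinal logistic regression, including collection time. Apply Holm's correction because there are three genotype pairs.
5. Repeat with embryos at the parental arrest stage, such as cycle 1, omitted from all groups. They can swamp a later delay. Record both analyses and each fraction omitted.
6. Look for matching controls and a mutant distinct from each, since resemblance to the parent leaves background sufficient. If both defects strike together, use outcrossing or a rescuing transgene.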